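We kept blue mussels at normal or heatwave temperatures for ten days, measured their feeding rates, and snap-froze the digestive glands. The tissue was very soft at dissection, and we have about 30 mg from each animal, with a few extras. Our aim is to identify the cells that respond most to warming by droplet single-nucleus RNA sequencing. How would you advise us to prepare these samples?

Your reads will come from nuclei that survive freezing, thawing and extraction. In frozen shrimp hepatopancreas, thawing in buffer already frees them, so standard Tween-20 treatment can ruin them. Your glands may behave similarly, although that needs checking.

Use the extras to pilot a preparation without detergent beside the standard one. Let the tissue thaw in chilled salt-Tris buffer, mince for 60 seconds, and pipette for another 60. Without incubating, pass it through 40 µm and then 20 µm mesh. Stain both preparations, and omit Tween if nuclei emerge free and intact without it.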